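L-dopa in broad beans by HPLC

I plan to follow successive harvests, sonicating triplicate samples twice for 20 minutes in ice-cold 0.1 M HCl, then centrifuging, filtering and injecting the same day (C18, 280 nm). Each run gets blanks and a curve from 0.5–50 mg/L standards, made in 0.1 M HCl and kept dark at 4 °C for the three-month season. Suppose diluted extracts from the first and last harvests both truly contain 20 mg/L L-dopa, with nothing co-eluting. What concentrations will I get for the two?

The main difference between your extracts and your standards is age. Each extract is injected on the day it is made, whereas the standards will be three months old by the last harvest. Any loss from them would not cancel, and a fresh curve from the same old solutions would not correct it. If they lost 10%, your true 20 mg/L would read about 22 mg/L, and a proportional loss would still give a perfectly straight line.

The question is whether they would lose that much. L-dopa is a catechol and darkens readily in neutral or alkaline solution, but that oxidation runs mainly through the deprotonated form. In 0.1 M HCl you are near pH 1, almost eight units below the first phenolic pKa, so the route is very strongly suppressed. Cold and darkness slow it further, the standards contain no plant enzymes, and the molecule has no bond that dilute acid readily hydrolyses. Substantial iron or oxidant contamination could change that, but nothing here suggests it. With clean reagents and tightly closed containers, my rough expectation is a loss of a few percent at most, comparable to normal run-to-run error.

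The other difference is that the extracts contain bean material, including polyphenol oxidase, which could consume L-dopa while vials wait for injection. Ice-cold acid at this strength effectively stops that enzyme, and the wait is only hours. With nothing co-eluting, the matrix also has little means of changing the response at 280 nm. Both samples and standards are injected in acid, and changes in the lamp or column over the season affect both within each run, so those errors really do cancel.

You should get about 20 mg/L for both the first and last harvests, with no appreciable upward drift from ageing standards. Your storage and calibration plan is sound as it stands.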